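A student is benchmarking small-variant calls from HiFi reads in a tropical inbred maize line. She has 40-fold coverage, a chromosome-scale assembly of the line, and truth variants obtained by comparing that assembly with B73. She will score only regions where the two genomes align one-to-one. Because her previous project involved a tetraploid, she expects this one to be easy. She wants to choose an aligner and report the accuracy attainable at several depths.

Question 1. Should so repetitive a genome be mapped with repeat-aware Winnowmap2?

Answer: She should begin with minimap2. Although they perform alike on human data, Winnowmap2 tends to yield lower F1 in plants unlike their reference. Support for this is narrow, and minimap2-derived truth may bias it, so she should compute F1 = 2PR/(P+R) from precision and recall for both.

Question 2. Why might this inbred score worse than a polyploid?

Answer: Stretches of its genome are absent from B73. Their reads align confidently to similar repeats, including those inside her scored regions, and the differences become clustered false SNVs. In bad cases, around half the SNV calls can be wrong. Extra depth strengthens the false evidence.

Question 3. How can she demonstrate that cause?

Answer: She should simulate 10-fold and 30-fold reads from her assembly, retain those with over half their bases originating in one-to-one regions, and repeat the pipeline. Relative to unfiltered simulations, precision should rebound and stop worsening with depth, possibly at some cost in recall.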